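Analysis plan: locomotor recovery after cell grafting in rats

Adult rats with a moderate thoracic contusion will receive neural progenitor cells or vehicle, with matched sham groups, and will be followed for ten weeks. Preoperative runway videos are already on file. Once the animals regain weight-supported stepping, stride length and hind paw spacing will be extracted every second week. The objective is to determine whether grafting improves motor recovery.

A quick comparison of footprints could declare an effective graft harmful. If grafting improves motor capacity but heightens pain, guarding may produce short, wide steps in the better-recovered rats.

The primary motor outcomes will therefore be endpoint swim speed and rotarod latency, each relative to matched shams. Swimming largely removes paw loading, and speed will be distance over time during unbroken swims without wall contact. Latency will be averaged over three accelerating trials. As a precaution against unintended rehabilitation, rod training will be confined to the final week.

Von Frey withdrawals and the mean of three tail flick latencies will be collected before surgery and at every gait session. Because weakness can reduce withdrawal, sural-evoked dorsal horn thresholds and amplitudes will be compared where feasible.

Pain and gait will be reported separately. Poorer gait with hypersensitivity and superior performance will be read as probable guarding, and poorer gait with inferior performance as motor impairment.

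This approach derives from sparse mouse evidence. Filament force and rod settings will be calibrated for rats, and suspected guarding will be checked under non-sedating analgesia.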